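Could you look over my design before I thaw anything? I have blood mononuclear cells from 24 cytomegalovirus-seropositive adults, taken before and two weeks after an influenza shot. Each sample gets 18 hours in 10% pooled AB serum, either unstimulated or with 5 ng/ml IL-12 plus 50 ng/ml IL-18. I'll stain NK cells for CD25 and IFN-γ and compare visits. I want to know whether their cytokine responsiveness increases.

Your only stimulus is a pair of cytokines, so the influenza antibodies in your serum have no antigen with which to form complexes. Trouble arises in cultures containing influenza antigen, where pooled IgG already supports CD25 and CD107a at baseline and both barely shift after vaccination. There I would suggest IFN-γ in intact and protein G-depleted serum, plus a paired plasma comparison. Your question needs neither, so go ahead as designed.

Use one serum lot and one batch of each cytokine. Thaw each person's visits side by side, rest them for 4–6 hours without cytokines, and plate 200,000 cells per well. Add monensin and brefeldin A for the last three hours. For each marker, subtract the unstimulated percentage, then run your paired comparison. You can interpret CD25 here as a response to the added cytokines.

Your doses suit seropositive donors, whose enhancement tends to appear under this stimulation. Findings differ among labs, though, so first check with spare cells that replicates agree and that baseline responses leave room for an increase.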